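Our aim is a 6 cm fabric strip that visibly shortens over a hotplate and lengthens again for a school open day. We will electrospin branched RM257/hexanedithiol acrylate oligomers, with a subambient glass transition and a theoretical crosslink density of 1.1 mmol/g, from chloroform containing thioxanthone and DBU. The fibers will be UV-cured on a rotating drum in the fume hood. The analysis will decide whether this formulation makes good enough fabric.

A verdict from an unheated drum alone could blame the formulation for faults of collection. Infrared warming gives these oligomers better fiber definition and better mesogen alignment.

We will therefore spin with a lamp keeping the drum near 50 °C, and make an otherwise identical unheated control from that solution. Both mats will be washed in dichloromethane, then graded for shape by electron microscopy and alignment by polarized microscopy. If both are poor, we will adjust initiator, UV and crosslinking. If warming grades lower, we will use less heat. Otherwise, the warmed fabric goes forward to the hotplate test.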